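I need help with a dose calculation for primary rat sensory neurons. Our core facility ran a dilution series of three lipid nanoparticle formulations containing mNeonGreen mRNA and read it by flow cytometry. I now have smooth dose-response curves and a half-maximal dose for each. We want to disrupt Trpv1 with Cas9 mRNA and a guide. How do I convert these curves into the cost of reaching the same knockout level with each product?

You will need editing measurements, because there is no established conversion from those curves. However precise the fits are, they describe one compact transcript. A product that excels with it may be worse at supplying both a long Cas9 transcript and a small guide to one neuron. Even a large apparent advantage can point toward the wrong purchase, and modeling the plateau would simply preserve that mistake. Little is known about how common this is, which is a reason to measure it in your cultures.

Ask the core for small preparations of all three products containing Cas9 mRNA and one chemically modified Trpv1 guide in equal masses. Begin the new dilution series at 125 ng total RNA for 20,000 cells in 100 µL, with three or more wells per dose. Allow roughly two weeks for indels to build up, then score survival and sequence the cut site.

Compare mean indel fractions at matching doses, and price the lowest tolerated dose of each product that meets your editing goal. Reproduce the preferred result with new particles and neurons before committing the budget.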